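When a mutation abolishes a process, which lost activity is responsible? A double substitution in the scaffold TKS5 eliminates both lipid binding and recruitment to endosomes. Yet the substitution that removes lipid binding barely affects recruitment. Its companion does the damage, by breaking association with a membrane protein.

Similarly, replacing domains of the fly receptor Robo3 to stop its cleavage leaves it cleaved, but unable to bind a partner that increases its surface level. Any signaling defect invites the wrong explanation. Each tool removes more than its label says, exaggerating the labeled function.

**Worked case**

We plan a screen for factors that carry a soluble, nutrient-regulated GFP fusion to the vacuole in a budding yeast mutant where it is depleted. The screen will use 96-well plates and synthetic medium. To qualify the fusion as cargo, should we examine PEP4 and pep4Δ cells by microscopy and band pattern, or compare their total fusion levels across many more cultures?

PEP4 deletion is the tool here, and its label reads "no vacuolar digestion". Its unlisted effect, comparable to the lost partners, may be a change in the nutrient signaling that triggers degradation. Totals could then launch a search for carriers of a protein that is never carried. Unlike the TKS5 activities, these effects may not be separable by a finer mutation, since digestion itself supplies nutrients.

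Choose microscopy and band pattern, because a protein can recover almost completely in pep4Δ cells while remaining cytoplasmic. Compare phosphatase-treated and untreated extracts to see whether rescue reduces phosphorylation, which would suggest an upstream effect. Begin the screen only if the rescued fusion accumulates within CMAC-stained vacuoles, and the mutant retaining Pep4 shows luminal fluorescence and a Pep4-dependent free GFP band near 27 kDa.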